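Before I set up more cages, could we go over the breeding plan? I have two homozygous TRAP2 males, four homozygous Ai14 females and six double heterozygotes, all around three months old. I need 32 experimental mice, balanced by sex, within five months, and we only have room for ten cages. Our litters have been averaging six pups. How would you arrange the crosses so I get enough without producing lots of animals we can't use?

Cross the homozygous TRAP2 males to the homozygous Ai14 females. Every pup will be a usable double heterozygote, assuming that's your experimental genotype.

1. Confirm the parents' genotypes and set up two trios now. Four litters should give about 24 pups, so two rounds give about 48, enough to cover a failed litter or uneven sex ratio.
2. Leave the males in for postpartum mating. Expect first litters around weeks three to five and second litters around weeks seven to ten, all reaching eight weeks old by about week 18. If your facility requires one litter per cage, use spare cages to separate pregnant females and remate after weaning.
3. Wean at three weeks into same-sex groups of four or five. Your 32 mice need eight cages, leaving two for breeders, so retire breeding cages as the second litters are weaned.
4. Count by sex at about a week old, and remove the males once existing and expected litters cover 16 of each. Replacement litters must arrive by week 13 to mature in time.

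I wouldn't intercross the six double heterozygotes, because only a quarter of their pups would match your genotype. Use them for 4-OHT pilots early to free their cages, keeping the females briefly as backup breeders with the TRAP2 males.

Run the experiment in two cohorts, balancing treatments across sex and litter.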